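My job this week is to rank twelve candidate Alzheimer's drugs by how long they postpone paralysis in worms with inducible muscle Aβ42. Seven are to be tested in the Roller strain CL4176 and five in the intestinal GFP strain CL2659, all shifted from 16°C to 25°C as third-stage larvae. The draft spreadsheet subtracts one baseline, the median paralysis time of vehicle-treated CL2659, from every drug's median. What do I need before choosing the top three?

That single baseline worries me. Anecdotally, and for reasons nobody has pinned down, *rol-6* strains paralyze later than GFP strains with the same Aβ construct. Seven drugs could therefore look protective without doing anything.

I need controls that share each group's marker, so I'll request vehicle plates of both strains in every run. Before combining results, I also want an immunoblot 24 hours after upshift to check that the strains make similar amounts of Aβ. Until then, I'll keep two rankings and measure each drug only against its own strain's vehicle.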